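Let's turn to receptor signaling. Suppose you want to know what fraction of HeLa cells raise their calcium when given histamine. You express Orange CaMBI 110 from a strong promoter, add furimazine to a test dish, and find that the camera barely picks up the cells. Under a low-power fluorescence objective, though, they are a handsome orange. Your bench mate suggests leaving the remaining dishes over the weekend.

Before you agree, switch to high magnification. Is the orange spread smoothly, or is it in dots? When cells make too much of this sensor, it forms puncta. Those cells keep fluorescing, but they give off little bioluminescence and show no response. You would score them as insensitive to histamine, and a weekend of extra expression could give you more of them.

So if you see dots, start fresh, and either image sooner or try a lower dose of the construct. Only faint, smooth cells have earned another day.

How soon is soon? In neurons given plenty of AAV, you aim for day 4, because day 5 can already be too late. That timing is thinly supported, and you can't borrow it for HeLa cells. Find your own window by counting dotted cells daily once expression appears. Record as soon as fluorescence is diffuse and a spare dish measurably brightens on stimulation. Start backup dishes on successive days. Then drop the dotted cells before you see any traces, and tell your reader what fraction you dropped.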